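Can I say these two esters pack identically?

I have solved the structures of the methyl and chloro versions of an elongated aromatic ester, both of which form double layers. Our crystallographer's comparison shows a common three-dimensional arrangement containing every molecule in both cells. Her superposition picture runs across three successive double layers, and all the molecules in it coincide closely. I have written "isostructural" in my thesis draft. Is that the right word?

Best answer: Yes, keep it. The word becomes risky when XPac's 3-D construct takes in only every other molecule, or when Mercury's 15-molecule cluster never leaves one double layer. Part of the packing then remains unmatched or unexamined.

Your common arrangement accounts for all the molecules, and your picture shows agreement from one double layer into the next. You have no further comparison to run. Just quote the atoms and tolerances she used, the dissimilarity index, and the number of molecules overlaid with their root-mean-square deviation.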